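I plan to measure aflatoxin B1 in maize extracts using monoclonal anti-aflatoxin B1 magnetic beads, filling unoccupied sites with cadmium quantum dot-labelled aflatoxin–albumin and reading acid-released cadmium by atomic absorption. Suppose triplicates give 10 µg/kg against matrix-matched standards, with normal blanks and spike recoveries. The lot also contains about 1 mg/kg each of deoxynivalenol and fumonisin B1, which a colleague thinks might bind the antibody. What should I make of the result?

I picture the antibody during incubation, meeting roughly a hundred deoxynivalenol molecules and forty fumonisin molecules for every aflatoxin. Its pocket fits a flat, rigid, fused coumarin system. Deoxynivalenol is a bulky trichothecene and fumonisin is a long, flexible, charged chain, so neither should stay after a collision. Aflatoxin stays bound, while magnetic separation and washing remove the others. When the labelled conjugate arrives, it should find the sites that aflatoxin left empty, and the acid then releases cadmium in proportion.

Could the excess compensate for poor fit? Cross-reactivity of about 1% by mass for either toxin would explain the whole reading, and 0.1% would add about 1 µg/kg. For such unrelated structures and a monoclonal antibody, I expect much less. Normal spike recovery would not exclude an additive signal, so my confidence comes mainly from the chemistry.

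Aflatoxins B2 and G1 could fit the pocket better, but B1 usually dominates in maize, so I would expect a modest contribution at most.

I would report about 10 µg/kg aflatoxin B1, with no correction for deoxynivalenol or fumonisin. If your colleague wants a direct demonstration, blank maize spiked with both at 1 mg/kg should read as blank.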